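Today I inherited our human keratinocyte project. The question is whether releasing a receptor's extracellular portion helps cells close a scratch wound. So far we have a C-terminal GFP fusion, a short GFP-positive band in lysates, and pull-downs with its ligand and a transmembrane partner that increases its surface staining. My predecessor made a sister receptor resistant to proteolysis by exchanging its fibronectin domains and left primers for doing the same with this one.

Those primers encode a solution for a different family member, and nobody has located the cut in mine. My receptor also has a partner whose binding could depend on the domains being removed. Fly Robo3 has exactly this problem. The Frazzled FNIII replacement that protects Robo1 leaves Robo3 cleavage intact in culture while abolishing detectable binding to RPTP69d, which promotes its surface expression. One fly chimera cannot tell me what a human protein will do, but it tells me what to check.

First comes the map. I'll add an N-terminal epitope after the signal peptide, collect medium and lysate, remove glycans, and compare the pieces with a truncation series. If sizing is ambiguous, I'll seek the new terminus by mass spectrometry. Knockdown and inhibitors should show whether the two sister receptors share a protease.

Then I'll build several compact deletions and length-matched substitutions at the site. I want the fibronectin domains preserved, and I'll be wary near the membrane, where the partner might make contact.

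For each variant, expressed about as strongly as wild type, I'll divide the short GFP band by the sum of the short and intact bands. A convincing decrease has to be accompanied by less epitope in the medium.

Survivors go into pull-downs with ligand and partner. After that, I'll stain unpermeabilized cells for the epitope and normalize to GFP, with and without extra partner. I need the wild-type increase. This matters most for interpretation, because a receptor can be visible at the surface yet have lost its regulation, and slow scratch closure would then mislead me.

Only variants clearing every check get stable keratinocyte lines, where I'll measure cleavage again. If I cannot separate resistance from partner loss, I'll report that either could explain any migration defect.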